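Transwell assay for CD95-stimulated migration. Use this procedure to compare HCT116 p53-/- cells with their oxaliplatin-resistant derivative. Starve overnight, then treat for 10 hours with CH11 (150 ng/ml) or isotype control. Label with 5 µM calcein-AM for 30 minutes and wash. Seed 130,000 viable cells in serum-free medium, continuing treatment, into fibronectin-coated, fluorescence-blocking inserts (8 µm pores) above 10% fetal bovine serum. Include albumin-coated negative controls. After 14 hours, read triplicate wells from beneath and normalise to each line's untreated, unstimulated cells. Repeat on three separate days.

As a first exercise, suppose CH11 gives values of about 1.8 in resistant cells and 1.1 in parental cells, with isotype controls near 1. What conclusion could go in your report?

Each value compares fluorescence beneath the membrane with that from the same line left unstimulated. Fixed differences in basal motility, calcein loading and dye efflux therefore cancel, even if the resistant line exports dye faster. Only something that changes with CH11 within a line can distort the ratio.

Proliferation is one candidate, since the lines may grow at different rates. However, their basal growth cancels in the normalisation, and cells are counted after pretreatment. They are also labelled before seeding, so division shares existing calcein between daughters without creating more. Even with a direct cell count, a ratio of 1.8 would require almost one additional doubling within 14 hours, caused by CH11 alone. Growth cannot reasonably explain the result.

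Apoptosis would not cancel in the same way, because CH11 could kill parental cells preferentially, stopping their movement and releasing their dye. To disguise a true 1.8 as 1.1, it would have to disable about 40% of the parental cells seeded as viable. Counting viable cells after 10 hours compensates for early deaths, and loss of p53 tends to reduce CD95 expression and sensitivity, so a smaller loss is more likely. Death on that scale should also be evident as widespread rounding and detachment, and a viability reading at 24 hours would document it. Parental death could not, in any case, produce the increase in resistant cells.

The report can conclude that CD95 stimulation increases migration through fibronectin-coated membranes towards serum by about 80% in oxaliplatin-resistant HCT116 p53-/- cells, with little or no net effect in parental cells. Isotype values near 1 support a specific effect of CH11. This associates acquired resistance with a migratory response to CD95, although the normalised values do not show which line migrates more at baseline.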